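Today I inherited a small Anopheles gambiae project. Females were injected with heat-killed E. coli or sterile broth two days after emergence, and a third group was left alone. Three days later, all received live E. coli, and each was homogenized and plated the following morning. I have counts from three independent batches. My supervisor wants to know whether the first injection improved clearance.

Killed bacteria would worry me if they had been injected into larvae and expected to protect adults, because that effect seems to need a stimulus that persists through metamorphosis. These females received both injections after emergence, so no metamorphosis intervened.

The killed preparation is therefore a reasonable choice, and it cannot add colonies to my plates. I will compare loads by treatment as planned, accounting for batch and using broth as the injury control. Then I will report the load ratio and its confidence interval for this dose and interval.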